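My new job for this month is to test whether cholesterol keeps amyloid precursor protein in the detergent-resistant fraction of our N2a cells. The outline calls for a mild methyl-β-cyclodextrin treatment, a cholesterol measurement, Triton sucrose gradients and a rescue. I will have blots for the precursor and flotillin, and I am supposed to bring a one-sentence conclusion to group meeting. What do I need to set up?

I mustn't let the cholesterol number decide which samples get spun. In these cells, a mild dose can shift insulin-degrading enzyme, and flotillin partly, with bulk cholesterol reading as before and phosphatidylcholine and sphingolipid shares down. Cholesterol rescues even then. Losing those other lipids might explain it, but so might a surface cholesterol loss the assay overlooks. Results aren't consistent from lab to lab, and my target is different, so I'll check here.

First come the dishes. I'll use 5 mM cyclodextrin, serum-free, for 30 minutes at 37°C, with vehicle on the same clock, in at least three independent runs.

Next come the lipids. Besides membrane cholesterol, I need phosphatidylcholine and sphingolipids on thin-layer plates with standards. I'll calculate amounts per milligram of protein, since a smaller share needn't mean less lipid. Even that won't tell me which one moves the precursor.

Every condition then gets cold Triton X-100 and a gradient. I'll work out the buoyant share of both proteins and blot their membrane totals, so I don't mistake disappearance for movement.

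For rescue, 1 mM water-soluble cholesterol for 30 minutes at 37°C will serve, though other recipes may do as well. A second treated set gets those 30 minutes without cholesterol. Both need lipids and gradients, or I could miss overloading or a return that happens anyway.

If the answer stays murky, I'll reduce synthesis genetically and profile again. A matching shift with the other lipids stable would implicate cholesterol, although it wouldn't show what cyclodextrin does.

If nothing budges, I'll measure surface cholesterol before touching the dose. If the precursor shifts, only cholesterol drops, and rescue restores both while rest doesn't, I'll say cholesterol loss is supported. If it shifts with other lipids down, or none down, my sentence will be "Its flotation is cyclodextrin-sensitive."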